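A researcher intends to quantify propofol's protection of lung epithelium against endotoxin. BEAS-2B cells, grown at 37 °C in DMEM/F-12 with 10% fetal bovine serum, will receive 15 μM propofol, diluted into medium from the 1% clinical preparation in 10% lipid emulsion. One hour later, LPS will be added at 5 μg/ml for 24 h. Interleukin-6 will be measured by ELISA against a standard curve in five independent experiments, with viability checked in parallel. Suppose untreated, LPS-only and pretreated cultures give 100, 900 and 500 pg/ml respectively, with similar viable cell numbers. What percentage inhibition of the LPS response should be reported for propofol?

I picture a cell receiving the pretreatment, which brings soybean oil and egg phospholipid along with the propofol. An hour later LPS arrives, and since lipid particles can bind endotoxin, the cell might simply encounter less of it. How much lipid is there? Propofol at 15 μM is about 2.7 μg/ml, a roughly 3,700-fold dilution of the 10 mg/ml stock. That leaves about 27 μg/ml of oil and, for a typical formulation, 3 μg/ml of phospholipid.

The cell is already bathed in 10% serum, which supplies roughly tens of micrograms per millilitre of lipoprotein lipid, including considerably more phospholipid than the emulsion adds. To halve the response, this modest addition would have to remove at least about half of the active LPS, and probably much more at a dose as high as 5 μg/ml. I think that is unlikely, as is a large direct effect of so little oil. A matched emulsion control would confirm the attribution, but I would not expect it to move the figure much.

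Over the next 24 hours, is the cell still exposed to propofol? Much of the drug binds albumin, and some may be lost to plastic or air, so the free concentration will be below 15 μM. However, it is never washed out and is present as LPS signalling begins. This makes the dose nominal without invalidating the inhibition observed. Meanwhile, IL-6 accumulates in the medium, and the similar viable counts mean that cell loss cannot explain a 400 pg/ml fall.

LPS therefore induces 900 − 100 = 800 pg/ml, compared with 500 − 100 = 400 pg/ml after pretreatment. I would report 50% inhibition of the LPS-induced IL-6 response at a nominal 15 μM propofol, given as the clinical emulsion. The 44% obtained by dividing 400 by 900 describes total IL-6, including basal secretion.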